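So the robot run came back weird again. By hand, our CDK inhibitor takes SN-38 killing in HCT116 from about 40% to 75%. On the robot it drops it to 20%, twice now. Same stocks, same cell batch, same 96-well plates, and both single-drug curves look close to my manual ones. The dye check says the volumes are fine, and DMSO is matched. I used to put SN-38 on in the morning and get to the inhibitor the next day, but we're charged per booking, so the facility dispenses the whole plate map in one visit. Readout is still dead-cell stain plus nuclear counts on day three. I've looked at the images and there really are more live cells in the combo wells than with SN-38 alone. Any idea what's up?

It's almost certainly the change in schedule. By hand, SN-38 had a day's head start, whereas the robot adds both drugs together. SN-38 kills mainly when replication forks hit trapped topoisomerase I, so a CDK inhibitor given at the same time keeps cells out of S phase and protects them. Given a day later, it hits cells that are already damaged. That explains both the normal single-drug curves and the extra live cells.

You can confirm it with one manual plate, including vehicle and time-matched single drugs, all read on day three:

1. Add SN-38 first and the inhibitor 24 hours later. This should restore roughly 75% killing.
2. Add both together. This should reproduce the robot's 20%.
3. Add the inhibitor 24 hours before SN-38, keeping the SN-38 exposure the same length. This should protect at least as strongly.

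For direct evidence, give a parallel plate a 30-minute pulse of 10 µM EdU after about 8 and 24 hours of inhibitor alone. You should see the S-phase fraction fall.

The cheapest fix is to have the robot dispense SN-38 onto the cells and the inhibitor into a separate plate during the same booking. Seal and freeze that plate as DMSO stocks, then dilute in warm medium the next day and transfer by multichannel, giving controls matching DMSO. If you need it fully automated, pay for a second booking and batch several plates. If your manual method included removing SN-38 before the inhibitor, keep that step too.

Should simultaneous addition still give 75% by hand, check the robot's transfer log for the combination wells, since a dye test verifies volumes but not which drug went where.

Keep the robot data, because a switch from protection to enhanced killing with drug order is worth a figure.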